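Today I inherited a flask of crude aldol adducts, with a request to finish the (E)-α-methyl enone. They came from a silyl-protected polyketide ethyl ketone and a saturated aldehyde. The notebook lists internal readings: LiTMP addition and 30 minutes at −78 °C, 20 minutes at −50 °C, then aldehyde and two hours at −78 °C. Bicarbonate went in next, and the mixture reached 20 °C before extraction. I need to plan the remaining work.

The reading of 20 °C makes me check the order of events. When a complex ethyl ketone is enolized with LiTMP above −30 °C, the final enone can contain about a quarter Z, and I could not rely on DBU to correct it. This mixture, however, warmed only after the quench, when there was no enolate left. Enolization itself went no higher than −50 °C. I have no reason to remake the batch or schedule an isomer separation, so I will finish it normally.

1. I will chromatograph the crude material and pool the aldol diastereomers. They formed under suitable conditions, so separating them from one another would be wasted effort. I will weigh the pool to calculate reagent amounts.

2. I will dissolve the adducts in THF, cool to 0 °C, and add 5 equivalents of DMAP and 4 equivalents of acetic anhydride. After 30 minutes, I will quench with pH 7 buffer and purify the acetates.

3. I will leave the acetates stirring overnight in THF with 35 equivalents of DBU at room temperature. In the morning, I will add pH 7 buffer and extract the product.

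4. I will record a proton NMR spectrum before running the column, because purification could change the isomer ratio. The E β-vinyl proton should be around δ 6.6, with any Z signal normally further upfield. Dividing the E integral by the sum of both gives me the E fraction.

5. I will purify the enone and confirm its geometry by looking for an NOE between the α-methyl group and the γ-protons.

For scheduling the next reaction, I will assume roughly 60–65% from the original ketone over all three reactions, with very little Z. I will replace that estimate with the isolated amount once I have it.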